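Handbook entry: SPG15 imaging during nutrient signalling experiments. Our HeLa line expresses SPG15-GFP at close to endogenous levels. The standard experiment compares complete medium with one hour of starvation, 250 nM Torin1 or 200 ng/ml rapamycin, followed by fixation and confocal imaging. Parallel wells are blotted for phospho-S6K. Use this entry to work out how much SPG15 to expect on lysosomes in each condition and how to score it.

1. Write down kinase activity, Rag nucleotide state and mTORC1 location for each condition. All three treatments lower phospho-S6K, but starvation releases mTORC1 from lysosomes, while the drugs trap it there.
2. Base your prediction on location. **Expect starvation to raise SPG15 puncta and both drugs to push them below the fed level.** Trapped mTORC1 may exclude the complex.
3. Stain mTOR and LAMP1 alongside SPG15, because the blot cannot show whether mTOR dispersed.
4. Amplify dim GFP with an antibody, since you must see a loss from a faint baseline. Define the floor with an hour of 100 nM wortmannin, which depletes the PI3P that recruitment needs.
5. Count puncta per cell at one threshold, keeping cells with none. Divide each treated mean by its replicate's vehicle mean. Avoid total brightness, because released protein can make cells look brighter.
6. Report competition as a hypothesis, since GDP-locked RagC recruits both complexes together. To test it, ask whether RAPTOR knockdown prevents the drug effect. That rescue is not established.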